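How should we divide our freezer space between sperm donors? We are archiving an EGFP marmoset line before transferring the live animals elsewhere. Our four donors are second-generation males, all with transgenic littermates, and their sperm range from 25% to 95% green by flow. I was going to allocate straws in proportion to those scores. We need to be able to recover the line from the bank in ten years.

Confirm each donor by transgene PCR before allocating anything. With proper controls, test sperm plus skin fibroblasts cleared of blood cells by freezing, thawing and at least five days of regrowth. Marmosets acquire blood stem cells from their littermates, and a non-carrier can have convincingly green sperm, so you could bank straws that will never restore the line. Evidence on how often this occurs is lacking, which is why you should test all four. Divide the space among males positive in both samples, and leave the flow scores out of it.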